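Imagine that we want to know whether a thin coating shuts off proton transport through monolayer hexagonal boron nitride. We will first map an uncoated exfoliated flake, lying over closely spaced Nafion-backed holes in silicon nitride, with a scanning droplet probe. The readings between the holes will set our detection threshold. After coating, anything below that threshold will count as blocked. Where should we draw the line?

Notice how close together those holes are. Some wrinkles in this crystal carry proton current out over the nitride, and they can reach your scan from a neighbouring hole. Pool everything between the holes and you inflate both the background and its scatter, so a coating that still passes protons could count as blocking. Take a wide atomic force image after applying the Nafion, overlay it on the uncoated map, and trace the wrinkles. Then set your threshold using only flat supported pixels, well away from wrinkles and rims.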